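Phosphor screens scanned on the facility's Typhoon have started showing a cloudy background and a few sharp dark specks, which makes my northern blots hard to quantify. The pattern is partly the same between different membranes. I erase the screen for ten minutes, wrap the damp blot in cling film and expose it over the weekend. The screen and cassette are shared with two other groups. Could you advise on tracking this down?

A pattern that repeats between membranes points to the screen or cassette. I'd suspect incomplete erasure or radioactive contamination first, then moisture damage from damp blots, then dirty scanner glass.

Erase for 30 minutes and scan immediately. Then leave the screen in the empty cassette over a weekend and rescan.

- If ghosts fade with further erasing, they are residual signal. Erase longer and check the light box bulbs.
- If spots build up in the empty cassette, there is contamination. Survey the screen and cassette, involve radiation safety if either is hot, and ask the other groups about isotopes, since a Geiger counter can miss weak emitters. Clean the screen with the manufacturer's recommended cleaner and replace contaminated liners.
- If marks survive erasing and cleaning, rescan with the screen rotated 180 degrees. Marks that follow the screen suggest damage, which means replacing it. Those fixed relative to the scanner call for cleaning the glass or a service.
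- If both blanks are clean, or for background unique to each blot, spin-column the probe, filter the hybridization buffer and wash longer.

Cling film can leak over a weekend, so blot off excess liquid and heat-seal the membrane in thin plastic, which also keeps it damp for stripping. Meanwhile, re-expose your existing blots on a borrowed screen and cassette for quantification.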